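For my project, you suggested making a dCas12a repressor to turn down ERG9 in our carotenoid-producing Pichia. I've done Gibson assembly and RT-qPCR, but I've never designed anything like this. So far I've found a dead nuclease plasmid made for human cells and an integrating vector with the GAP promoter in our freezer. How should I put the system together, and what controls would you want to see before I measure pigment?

I'd build one integrating plasmid with GAP driving dCas12a fused to a nuclear localization signal and the Mxi1 repressor domain, plus a separate guide cassette. Sequence the human plasmid first to confirm the inactivating mutation and Cas12a species, since the direct repeat should match. Amplify only the coding region, omitting any activator fusion. Human codons are usually worth trying, with a yeast-optimized gene as the fallback.

Order Mxi1 and the guide cassette as synthetic fragments for Gibson assembly. Use a second Pol II promoter, with hammerhead and HDV ribozymes flanking the repeat and spacer. Choose three or four guides with T-rich PAMs within about 200 bases upstream of the ERG9 transcription start. Linearize, integrate away from your carotenoid genes, and keep three verified single-copy clones per guide.

Before measuring pigment, compare them with the parent and a nontargeting guide strain, which is your real baseline. Confirm the protein by western blot if tagged, measure ERG9 by RT-qPCR in mid-log cultures against two reference genes, and record growth curves. I'd want two independent guides to lower the transcript.

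Aim for partial repression, because ERG9 is essential, and keep small colonies, which may be your best knockdowns. If repression is weak, combine two guides. If no guide represses although the protein is made, try the localization signal from Pichia Set7 before recoding. It usually suits human-codon MAD7, a related nuclease, better than the common SV40 signal, but may not help your protein, so compare the two by RT-qPCR. If cells are sick, use a weaker guide or an inducible promoter. Normalize pigment to dry weight.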